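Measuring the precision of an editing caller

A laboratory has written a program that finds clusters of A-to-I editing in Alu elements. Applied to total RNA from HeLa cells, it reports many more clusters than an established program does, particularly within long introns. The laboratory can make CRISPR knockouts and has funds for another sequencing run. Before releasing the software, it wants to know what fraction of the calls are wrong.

The customary test counts every call surviving ADAR1 knockout as an error, but this condemns real editing. Even outside neural cells, ADAR2 can sustain nearly half of clustered Alu editing, across most edited transcripts and chiefly in introns.

Sequence an ADAR1/ADAR2 double knockout as well. Among well-covered clusters, accept those reduced there by at least 85%, count unchanged ones as false, and leave the others ambiguous. The single knockout measures only ADAR1 dependence. Findings differ among laboratories, so compare both knockouts to learn how much editing survives in your cells.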